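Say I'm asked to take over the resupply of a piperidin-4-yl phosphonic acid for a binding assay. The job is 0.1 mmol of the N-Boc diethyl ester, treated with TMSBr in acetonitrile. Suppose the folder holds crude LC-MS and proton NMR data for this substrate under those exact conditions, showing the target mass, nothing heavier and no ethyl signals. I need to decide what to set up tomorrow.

Crude spectra record what a reaction makes before purification can hide anything. One-pot TMSBr deprotection of N-Boc piperidinyl diethyl phosphonates is where I would normally expect N-alkylation and reach for thiol silica and triethylamine. An N-ethyl product would appear 28 mass units above the target and give ethyl resonances. These data show neither, and they come from my own substrate under my intended conditions. That already answers the question, so tomorrow I'll run the plain TMSBr procedure unchanged.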